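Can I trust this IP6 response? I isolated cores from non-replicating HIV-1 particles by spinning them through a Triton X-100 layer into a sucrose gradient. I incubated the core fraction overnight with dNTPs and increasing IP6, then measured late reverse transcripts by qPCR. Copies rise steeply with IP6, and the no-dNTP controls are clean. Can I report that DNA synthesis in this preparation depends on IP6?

Best answer: Yes. This comparison can mislead when particles are opened with little melittin, below roughly 2.5 µg/mL at 50 nM capsid protein. Limited evidence suggests that late DNA then forms without added IP6, possibly because leftover membrane protects the core. Your cores were stripped of their envelopes in the Triton layer, so there is no melittin dose to optimize. Divide late copies at each IP6 concentration by copies without it, and report the response with replicates. If the denominator is at the no-dNTP background, call the ratios lower bounds.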